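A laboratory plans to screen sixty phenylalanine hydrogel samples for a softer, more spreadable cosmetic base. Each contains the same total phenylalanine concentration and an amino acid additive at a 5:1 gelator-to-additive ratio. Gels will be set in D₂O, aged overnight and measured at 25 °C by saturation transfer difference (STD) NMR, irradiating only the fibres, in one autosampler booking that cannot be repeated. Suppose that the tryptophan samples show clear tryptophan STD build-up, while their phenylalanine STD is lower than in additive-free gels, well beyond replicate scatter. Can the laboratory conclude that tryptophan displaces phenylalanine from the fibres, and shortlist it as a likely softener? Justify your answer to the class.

Start with what STD measures. Phenylalanine locked in the fibres gives lines too broad to see, so the signal you observe comes from dissolved molecules that have touched a saturated fibre and returned to solution. Direct irradiation of tryptophan would mimic this, but only the fibres are irradiated. Its build-up is therefore good evidence of reversible contact with them. The fall in phenylalanine STD is also real, since it exceeds replicate scatter and the solvent, ageing and temperature are matched.

Does that fall require displacement? Fractional STD depends on the accessible fibre surface, the exchange rate and the size of the dissolved pool. Tryptophan could compete for surface sites or release phenylalanine into solution, and either would lower the signal. But it could also promote thicker bundles with less exposed surface, or slow phenylalanine exchange. These would give you the same two observations with no phenylalanine displaced. Equal total concentration does not settle the matter, because it does not fix how much is dissolved or how the rest is assembled.

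The ambiguity matters for your shortlist. Losing fibre mass would tend to soften the gel, whereas bundling could stiffen or weaken it, and competition at the surface might leave its mechanics unchanged. Spreadability depends on how the network yields, which STD does not measure.

Since the booking cannot be repeated, include a short, fully relaxed proton spectrum of each sample, quantified against a concentration reference. With the total known, a rise in dissolved phenylalanine would show a net loss from the fibres, although an unchanged value would leave surface competition open. Then compare modulus and yield stress with additive-free gels, made in ordinary water as the product would be, which needs no NMR time.

On STD alone, the laboratory can conclude that tryptophan interacts with the fibres, but displacement remains unproven. Shortlisting should wait for those two measurements, because it otherwise risks selecting an additive that leaves the gel just as firm, or firmer.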